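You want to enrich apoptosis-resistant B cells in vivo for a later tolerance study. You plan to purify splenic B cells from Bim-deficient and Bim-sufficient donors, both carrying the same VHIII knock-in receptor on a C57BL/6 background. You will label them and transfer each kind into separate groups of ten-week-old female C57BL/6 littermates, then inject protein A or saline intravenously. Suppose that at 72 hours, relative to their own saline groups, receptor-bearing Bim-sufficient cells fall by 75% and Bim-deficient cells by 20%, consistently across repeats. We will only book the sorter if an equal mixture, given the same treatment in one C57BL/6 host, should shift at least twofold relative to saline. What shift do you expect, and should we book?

Relative to saline, 80% of the Bim-deficient cells remain and 25% of the Bim-sufficient cells remain. If those fractions hold in a shared host, an equal mixture moves to 0.80 divided by 0.25, or 3.2 to one. The question is whether putting the cells together changes either fraction.

Bim acts inside the cell to trigger mitochondrial apoptosis, so I don't expect its absence to protect a neighbour. The populations could compete for survival factors such as BAFF, but each has already faced a full complement of host B cells. A small transferred population should barely change that competition, and scarcity would probably favour the deficient cells anyway.

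Could the resistant cells soak up protein A and spare the others? Both carry the same receptor, and with the same dose and total cell number, the initial binding capacity should be similar. Rejection also seems an unlikely source of surprise, because the backgrounds match, the interval is only 72 hours, and the separate transfers involved the same kind of host. Differences in homing or baseline survival are already accounted for by the saline comparisons.

There is also a reasonable margin. For the shift to drop below twofold, sufficient-cell survival would have to rise from 25% to above 40%, or deficient-cell survival fall from 80% to below 50%. The repeats are consistent, and I see no mechanism by which mixing should produce a change that large.

I expect about a 3.2-fold shift in the ratio of deficient to sufficient cells relative to saline, making the deficient cells roughly 76% of the surviving receptor-bearing donor population, and I would book the sorter. My one precaution is to keep the total number transferred per mouse the same as before. This remains a forecast for the mixture, but I am quite confident it will clear the twofold threshold.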